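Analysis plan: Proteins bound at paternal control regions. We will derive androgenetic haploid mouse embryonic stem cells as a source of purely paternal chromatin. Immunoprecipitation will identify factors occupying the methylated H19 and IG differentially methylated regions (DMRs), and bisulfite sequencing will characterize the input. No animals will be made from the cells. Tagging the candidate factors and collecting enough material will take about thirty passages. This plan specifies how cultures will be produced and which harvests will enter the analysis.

**Rationale.** Binding can be attributed to a methylated paternal allele only if that allele is still methylated at harvest. Using a Src inhibitor in place of the MEK inhibitor (a2i) does not ensure this, because both DMRs erode during prolonged growth with serum. We could then mistake a culture artefact for weak binding. Entirely serum-free derivation is also unsuitable, as the outgrowths fail to passage.

**Culture.** Early serum withdrawal is the principal control. All stages will include fibroblast feeders, 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin. Zona-free blastocysts will begin in DMEM with 15% fetal bovine serum plus standard nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol. After one passage, or two at most, cultures will enter serum-free DMEM/F12 and Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX for the rest of the project. We will record the switch date and sort regularly for haploids.

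**Measurements.** Both DMRs will be bisulfite-sequenced at an early passage, in every tagged clone and at each harvest. Sibling clones will be tested individually because they can differ. Feeders will be removed before sampling, since their DNA would distort the estimates.

**Inclusion.** Only harvests highly methylated at both DMRs will be analysed, using a cutoff fixed before binding data are seen. Neither passage number nor global methylation will determine eligibility. Depleted cultures will be replaced, because genome-wide remethylation does not restore imprints. Enrichment over input will be reported for each line alongside its DMR methylation.

**Limitations.** Support for this regimen comes from a small number of mouse lines, up to roughly passage 60, and our serial samples will check it locally. The switch alters more than serum, so we will not claim that serum alone explains stability. Rasgrf1 will require its own assay if included. We will not extend conclusions to maternal imprints or feeder-free cultures.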